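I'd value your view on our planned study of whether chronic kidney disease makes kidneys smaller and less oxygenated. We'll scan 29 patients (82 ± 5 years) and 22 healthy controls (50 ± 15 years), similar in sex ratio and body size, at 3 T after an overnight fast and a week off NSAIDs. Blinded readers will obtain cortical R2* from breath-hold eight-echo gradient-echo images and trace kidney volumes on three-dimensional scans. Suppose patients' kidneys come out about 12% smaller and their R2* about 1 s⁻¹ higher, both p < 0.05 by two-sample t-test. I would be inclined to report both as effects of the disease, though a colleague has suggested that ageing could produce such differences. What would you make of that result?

Let's write down what separates our groups besides disease. Sex ratio, body size, preparation and scanner are matched, so their effects should largely cancel. Age is 82 against 50, a gap of 32 years, and the t-test assigns whatever those years do to the group difference.

How much would ageing need to contribute? For volume, about 4% per decade would give our whole 12%. Healthy kidneys lose roughly 5 to 10% per decade in later life, with the decline steepening after about 60. Ageing alone could therefore comfortably produce the result.

For cortical R2*, 1 s⁻¹ is roughly 5% of a typical value at 3 T, so we need only about 0.3 s⁻¹ per decade. The age trend is less certain here, but falling perfusion and structural change make that plausible. We also assume that measurement errors cancel, yet older people tend to have thinner cortex and more difficulty holding their breath. Both can mix medulla, with its higher R2*, into our cortical region, and blinding won't remove that. A small rise need not mean less oxygen.

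Could we adjust for age? Most patients will be between about 72 and 92, where we would expect only one or two of our 22 controls. A regression would rest mostly on extrapolation, and a straight line would miss the accelerating volume loss.

Your colleague is right. We could report smaller kidneys and higher R2* in elderly patients than in much younger controls, but could attribute neither to disease. Much or all of the volume gap could be age, and the R2* difference would remain unresolved. Since the study is still planned, we should recruit controls aged about 75 to 90 with preserved eGFR and no albuminuria, or add younger patients, and then compare at matched ages.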